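A zebrafish's lower jaw bears tiny skin spikes capped with dead, leaky cells. Bathe the fish in calcein to label its bone, and those caps take up dye too. Measure the whole jaw, and you have counted skin as mineral.

Now take OX40-Cre, a mouse line for deleting genes in activated and regulatory T cells. It also deletes them in epidermis, so a disease of skin cells can look like the work of T cells. The mechanisms differ, but each tool reaches further than its job description.

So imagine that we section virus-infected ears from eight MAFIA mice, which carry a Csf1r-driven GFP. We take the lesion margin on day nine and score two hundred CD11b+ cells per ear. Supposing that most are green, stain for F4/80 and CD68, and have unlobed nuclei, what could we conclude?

GFP is our calcein, and we must ask what else lights up. In this tissue, Ly6G+ cells do, and they probably don't come from monocytes. Say "macrophages", and you may have misnamed the largest population present.

Those cells can pass all four of your tests. And although you learned that neutrophils come first, these Ly6G+ cells accumulate after the monocytes. You may report only CD11b+ myeloid cells with the features observed. To go further, stain digested ears for Ly6C and Ly6G, using clone 1A8, ideally with CX3CR1 reporter mice alongside. Write "predominantly monocytes/macrophages" only if most of the cells also prove Ly6G−.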